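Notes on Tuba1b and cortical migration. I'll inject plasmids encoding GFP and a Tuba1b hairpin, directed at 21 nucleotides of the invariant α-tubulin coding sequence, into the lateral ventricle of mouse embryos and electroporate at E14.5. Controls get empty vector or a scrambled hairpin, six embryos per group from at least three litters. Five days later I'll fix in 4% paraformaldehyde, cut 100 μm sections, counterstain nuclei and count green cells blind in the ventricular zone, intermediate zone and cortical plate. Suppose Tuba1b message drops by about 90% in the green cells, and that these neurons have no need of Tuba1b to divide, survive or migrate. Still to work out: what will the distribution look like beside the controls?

The hairpin can be followed from the plasmid to the cell count. At E14.5 it enters ventricular progenitors that are producing upper-layer neurons. It is transcribed, cut by Dicer and loaded into Argonaute, which then cleaves any accessible message carrying the matching sequence. Because these 21 nucleotides come from the invariant α-tubulin coding sequence, the targets should include other α-tubulin messages, notably Tuba1a. The 90% fall in Tuba1b shows that the guide is potent, and a similar fall is likely wherever the same site occurs.

Tuba1a supplies much of the α-tubulin in young neurons and is needed for their migration. Inherited tubulin will cushion the loss initially, but division, process growth and turnover will deplete it over five days. The cells then lack the microtubules needed to extend a leading process and pull the nucleus forward. Tuba1b being dispensable offers no protection, because the isotypes that would cover for it are silenced too.

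Chance seed matches or overloading of the small-RNA machinery could also slow migration. The scrambled hairpin roughly controls for overloading, and seed effects are only a possibility, whereas the shared target is built into this design. Neither control reproduces it. At the final count, cells that died or failed to divide will be missing, so total green cell numbers matter alongside the proportions.

The likeliest result is a clear migration defect. Most control cells should have reached the cortical plate, while hairpin cells should accumulate in the intermediate zone and nearer the ventricle, with fewer in the plate and possibly fewer overall. This would falsely suggest a requirement for Tuba1b. The target should be aligned against all mouse α-tubulin transcripts and replaced with two Tuba1b-specific sequences, probably in the 3′ untranslated region, with Tuba1a confirmed unchanged. Those hairpins should give a control-like distribution. Rescue with resistant Tuba1b would not establish specificity, since it could simply replenish total α-tubulin.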